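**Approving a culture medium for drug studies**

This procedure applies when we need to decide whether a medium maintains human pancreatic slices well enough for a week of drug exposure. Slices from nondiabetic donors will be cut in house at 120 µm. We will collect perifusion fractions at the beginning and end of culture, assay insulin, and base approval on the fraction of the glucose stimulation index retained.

1. **Culture all slices for 24 hours before the first perifusion.** The index is lower on cutting day, and using that value could get a poor medium approved. A day's rest raises it, although the optimal interval is still open.
2. **Keep the washout constant.** Use 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C, followed by a 90-minute flush, so that runs are comparable. Washing alone appears insufficient to replace step 1.
3. **Pair beginning and end by donor.** Variation between people is large enough to obscure the medium's performance.
4. **Enter absolute basal and stimulated insulin with each index.** The ratio can rise through lower basal release alone. Whether fresh slices score low through insulin leakage or passing stress is unresolved, so do not enter either as the cause.
5. **Take starting viability stains and histology on cutting day.** Later samples no longer show the initial condition.
6. **Judge retention against the rested run.** If a donor has only a same-day baseline, leave that donor out of the approval calculation.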